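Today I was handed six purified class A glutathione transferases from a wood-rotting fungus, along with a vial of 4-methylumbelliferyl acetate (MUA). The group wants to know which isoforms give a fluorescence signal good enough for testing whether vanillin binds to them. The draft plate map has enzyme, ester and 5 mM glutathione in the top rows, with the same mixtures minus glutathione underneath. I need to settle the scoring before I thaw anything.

Normally I would treat the glutathione-free rows as negative controls, but that could discard usable enzymes. This class can cleave MUA slowly unaided, and glutathione speeds some isoforms while leaving others undetectable. So I will score each condition against its own enzyme-free blank, since glutathione also cleaves MUA, and accept a clear excess slope in either. I'll use 2 µM enzyme and 200 µM MUA for an hour, with a mock purification to check for host esterase. Then I'll measure vanillin binding as inhibition of the glutathione-free reaction, including for the suppressed isoforms.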